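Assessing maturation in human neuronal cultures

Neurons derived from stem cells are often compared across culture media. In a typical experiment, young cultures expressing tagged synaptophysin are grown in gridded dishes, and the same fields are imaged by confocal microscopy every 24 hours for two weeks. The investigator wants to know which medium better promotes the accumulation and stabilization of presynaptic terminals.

Most people first pair spots between successive days, perhaps keeping only the largest. Yet immature puncta of any size can migrate, split or coalesce within minutes. Each relocation adds a false birth and death, probably most often in the youngest cultures.

Instead, count puncta per volume with fixed detection settings and compare net changes between media. Assess individual mobility in recordings with 30-second intervals, lasting up to half an hour. Support for this practice comes from limited mouse observations, so use those recordings to check how far puncta wander in your cultures.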